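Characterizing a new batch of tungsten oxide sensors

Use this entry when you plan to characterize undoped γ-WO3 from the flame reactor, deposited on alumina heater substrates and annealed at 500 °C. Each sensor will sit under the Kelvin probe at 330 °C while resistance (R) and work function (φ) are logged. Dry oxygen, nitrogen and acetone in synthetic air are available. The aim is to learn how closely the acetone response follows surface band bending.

The customary procedure is to fit a dry oxygen series and read acetone against that line, but this material supplies no such line. Its relation between R and φ is non-monotonic over 0–20 vol% oxygen, so any fitted slope depends on the points you keep. Its acetone series in dry air is nevertheless log-linear.

1. Stabilize the sensor in dry synthetic air and record R_air, φ_air and the probe noise. Both signals need the same baseline, and the noise tells you which shifts are meaningful.

2. At 330 °C, set dry oxygen to 20, 10, 5, 1 and 0%, then climb back through the same levels. Wait for both signals to level off each time, since unsettled readings can distort the curve.

3. Plot ln R against φ before fitting anything. Accept it as a band-bending reference only if it is linear and the two directions coincide. This is the step that matters most, because every affinity change calculated later would depend on that slope.

4. If the plot doubles back, save it without a fit. Do not trim it to a straight portion, as another portion would give another answer. Do not assign a mechanism either: molecular oxygen adsorption and slow lattice oxygen exchange are both only candidates.

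5. Dose 5, 10, 20, 35 and 50 ppm acetone in dry air. Hold oxygen constant so that its effect stays out of the series.

6. Check that ln(R/R_air) is linear in Δφ = φ − φ_air and that the shifts comfortably exceed the noise. Otherwise, a single slope would be misleading.

7. If both conditions hold, fit ln(R/R_air) = Δφ/(mkT), with kT = 0.052 eV. Expect m a little over one, consistent with depletion-controlled transduction.

8. Call the result "apparent m", because proportional affinity or bulk shifts can hide within a straight line. Enter it on the batch sheet beside the unfitted oxygen plot.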